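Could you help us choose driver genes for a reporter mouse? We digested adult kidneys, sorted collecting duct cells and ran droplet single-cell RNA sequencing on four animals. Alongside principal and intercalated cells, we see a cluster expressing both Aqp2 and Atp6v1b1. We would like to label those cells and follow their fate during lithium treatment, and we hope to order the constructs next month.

First establish that there is a cell to label. Undissociated epithelial neighbors can survive sorting and raise doublet estimates toward 30%, whatever your loading predicts. For each mouse, blend the mean normalized principal and intercalated profiles equally. Compare your cluster with that blend and each parent. A blend correlation of at least 0.99, higher UMI and gene counts than both parents, no distinctive markers, and concentrated DoubletFinder calls (20% expected) together indicate putative doublets. True intermediates remain possible, so confirm co-expression within individual cells in kidney sections before ordering constructs.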